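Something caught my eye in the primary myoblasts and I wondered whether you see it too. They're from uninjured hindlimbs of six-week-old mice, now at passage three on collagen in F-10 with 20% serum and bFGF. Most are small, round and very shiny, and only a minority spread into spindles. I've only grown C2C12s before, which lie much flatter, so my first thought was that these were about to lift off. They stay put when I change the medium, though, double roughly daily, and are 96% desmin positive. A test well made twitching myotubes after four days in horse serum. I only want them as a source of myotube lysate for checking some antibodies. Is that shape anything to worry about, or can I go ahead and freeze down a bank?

Go ahead and freeze them. Small, round and shiny is how healthy primary mouse myoblasts look in F-10 with bFGF, and they normally spread far less than C2C12s. Firm attachment, daily doubling, 96% desmin positivity and twitching myotubes add up to a very good culture.

I'd bank them now, while they are at low passage:

1. Harvest at about 50 to 70% confluence, since crowding starts differentiation. Use a brief trypsinisation and a tap, which tends to leave the stickier fibroblasts behind.
2. Spin at about 300 g for five minutes and resuspend in cold 90% serum with 10% DMSO. Growth medium with 10% DMSO also works if serum is short.
3. Freeze 0.5 to 1 million cells per 1 ml vial, cooling at about 1°C per minute in a container at minus 80°C, and move them to liquid nitrogen the next day. Ten vials should be plenty for antibody checks.
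4. Thaw one vial a week later onto collagen to confirm recovery and fusion, and test it for mycoplasma before you discard the running culture.

For lysate, seed at around 80% confluence and switch to the differentiation medium that worked in your test well, without bFGF. Harvest at day three or four, because twitching myotubes can pull themselves off the plate. If they detach early, a thin Matrigel coat usually holds them better than collagen. Rinse gently with cold PBS, lyse in roughly 100 to 150 µl of RIPA with protease inhibitors per well of a six-well plate, and freeze in aliquots. Myosin and other myofibrillar proteins can end up in the RIPA pellet, so lyse directly in SDS buffer if those are your targets.

It's worth lysing a dish of undifferentiated myoblasts at the same time. That gives you a useful comparison lane for any antibody whose target should rise or fall with differentiation.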